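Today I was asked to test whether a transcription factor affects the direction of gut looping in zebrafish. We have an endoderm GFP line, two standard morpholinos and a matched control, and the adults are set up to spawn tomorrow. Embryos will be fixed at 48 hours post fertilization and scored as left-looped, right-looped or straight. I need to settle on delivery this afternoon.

Will an injected dose last long enough? That becomes a worry around days 6–8, when it has largely faded and soaking larvae offers partial knockdown in pinocytic mid-intestinal cells. My embryos are fixed at 48 hours, comfortably within the usual working period, so ordinary injection is right. I will inject the yolk at the one-cell stage, titrate below doses causing general malformation, and verify knockdown at fixation. Then I will score looping blind against control-injected siblings and check that both oligos agree.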